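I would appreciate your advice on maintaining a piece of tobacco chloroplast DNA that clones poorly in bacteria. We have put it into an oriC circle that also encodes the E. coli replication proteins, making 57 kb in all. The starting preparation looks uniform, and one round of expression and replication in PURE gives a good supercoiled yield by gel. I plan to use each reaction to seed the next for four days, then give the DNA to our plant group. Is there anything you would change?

I would add a crowding agent on day one. A circle this large can probably break and reseal without your insert, and the shorter product then multiplies faster using proteins made by intact molecules. A good first gel does not exclude that happening later. Suppressing the formation of such products can keep a brief bulk series intact without emulsions.

1. Make both the reaction and its dialysis buffer 8% (w/v) in dextran 200,000 each day. Begin with your cleanest stock, because dextran is not known to eliminate deletions already present.

2. Shake 10 µl at 50 pM template against 150 µl for nine hours at 37°C, using a 6–8 kDa membrane.

3. Finish the replication intermediates in an aliquot, and measure full-length supercoiled DNA against standards on 0.5% agarose. The ratio of output to input is your next dilution factor.

4. Passage a control lacking dextran for all four days, and compare the lower bands.

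Evidence for this approach is narrow, and your insert could behave differently. Sequence the product before handing it over, since unchanged size does not guarantee unchanged sequence.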